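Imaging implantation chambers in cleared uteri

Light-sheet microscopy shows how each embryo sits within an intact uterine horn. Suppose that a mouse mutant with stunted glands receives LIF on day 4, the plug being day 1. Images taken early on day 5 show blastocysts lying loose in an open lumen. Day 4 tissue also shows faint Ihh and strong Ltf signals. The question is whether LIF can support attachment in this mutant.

These images cannot settle it, because weak progesterone signaling may leave the uterus unprimed when LIF arrives. Find when mutant Ihh, Hdc, Fst and Ltf come to resemble day 4 controls, since lags may differ between lines. If that is day 5, give 50 µg LIF intraperitoneally that morning and image on day 6 beside vehicle-treated mutants, staining for COX2. Should decidualization then prove weak, hold embryos in diapause by ovariectomy and daily progesterone, and reactivate with estradiol plus LIF to test longer priming. If the markers never recover, later dosing is unlikely to work.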